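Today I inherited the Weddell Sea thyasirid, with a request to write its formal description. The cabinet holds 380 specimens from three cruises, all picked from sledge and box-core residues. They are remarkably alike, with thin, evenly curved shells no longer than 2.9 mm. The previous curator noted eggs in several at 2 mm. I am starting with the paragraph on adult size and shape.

Those eggs tell me about breeding, but growth may continue. Three cruises with identical gear could also have repeatedly overlooked bigger, differently shaped animals living deeper or thinly scattered. I will therefore request old trawl lots that scooped up deep mud in bulk, and compare prodissoconchs on any large thyasirids, however unfamiliar they look.

Precedents are few, so I may simply find the same limit, which would be reassuring. If no such lots exist, I will give 2.9 mm as the largest seen, list ripe size separately, and say that full-grown size and shape remain unverified.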